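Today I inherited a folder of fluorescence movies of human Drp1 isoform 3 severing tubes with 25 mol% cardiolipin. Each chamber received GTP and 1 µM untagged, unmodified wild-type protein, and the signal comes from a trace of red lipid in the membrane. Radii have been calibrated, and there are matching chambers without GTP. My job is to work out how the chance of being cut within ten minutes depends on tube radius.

The usual approach is to take broken tubes as evidence that the added protein works, and its flaw appears when that protein is a blend of fluorescent and unlabeled Drp1. A cysteine dye or GFP can cripple the visible molecules while the others cut. Labs differ on how badly each probe behaves, so with such a blend I would check the probe alone for binding and lipid-stimulated GTP hydrolysis.

These chambers contain only unmodified protein, though, and the fluorescence belongs to the membrane. There is no damaged labeled population to hide, so I can score the movies directly.

I will group tubes by starting radius, call a cut wherever a lasting gap opens in the lipid signal, and divide the number cut by ten minutes by the number initially present. The chambers without GTP will give me background breakage, and variation between chambers will give me the uncertainty. Without adaptors, I expect fission to decline above a radius of 200 nm and fail above 250 nm, so I will keep those groups separate.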